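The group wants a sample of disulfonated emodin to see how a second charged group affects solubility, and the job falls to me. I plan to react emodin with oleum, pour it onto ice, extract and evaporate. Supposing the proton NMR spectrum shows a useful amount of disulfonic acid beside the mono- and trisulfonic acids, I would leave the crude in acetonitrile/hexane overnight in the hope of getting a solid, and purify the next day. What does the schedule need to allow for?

The natural move is to trust the crude spectrum and purify when convenient. That would cost me my target. In worked-up crude from emodin and oleum, both the di- and trisulfonic acids lose their extra groups within about three hours in acetonitrile/hexane at room temperature. What remains is one monosulfonic acid, obtainable in around three-quarters yield. If I wanted that compound, I would stir, repeat the NMR and then purify. For my purpose, the overnight soak has to go.

Simply leaving out those solvents gives me no assurance, because the crude already changes with time. So I need to work in this order.

1. I will have the separation equipment and spectrometer ready before quenching, so that the crude spends as little time waiting as possible.
2. Straight after evaporation, I will record a quantitative proton spectrum of a weighed portion with an internal standard. The moles of each component equal the moles of standard multiplied by the ratio of the component's integral per proton to the standard's integral per proton.
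3. With that baseline recorded, I will try purifying the rest immediately. This is the first thing to attempt, though I have no proof that it will deliver a lasting disulfonic acid.
4. I will identify the isolated material by mass spectrometry and proton NMR, and quantify it against the standard to learn how much came through.
5. I will let a weighed portion stand under the conditions planned for the solubility work and remeasure it after a few hours and the next morning. A fall in disulfonic acid with a rise in monosulfonic acid means it is still losing a group. A fall with no such rise sends me looking for precipitation or decomposition.

If the compound holds, I will confirm its structure by carbon and two-dimensional NMR and hand it over. Otherwise I will tell the group it changes too quickly for their measurement as planned. I am booking workup and purification for the same morning.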